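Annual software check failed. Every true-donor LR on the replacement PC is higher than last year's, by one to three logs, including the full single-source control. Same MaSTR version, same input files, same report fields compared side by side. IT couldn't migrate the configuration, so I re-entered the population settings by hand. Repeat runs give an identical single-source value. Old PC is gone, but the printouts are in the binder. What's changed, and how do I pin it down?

My bet is that theta is now zero or too low, such as 0.001 for 0.01. A full single-source LR depends essentially on the population calculation, so its repeatable shift points to those settings rather than MCMC variation.

Compare that control's per-locus LRs with the binder, looking for these patterns:

1. Lower theta raises essentially every locus, especially those with rare alleles or homozygotes. Restore last year's value, or try 0.01 and 0.03 if it wasn't printed.
2. A different population or frequency table usually moves loci in both directions, while a typo affects isolated ones. Import the original table from its source.
3. A lower minimum allele frequency, or an overstated database size, mainly raises loci with rare alleles. Restore the validated values.

If it's still unclear, calculate one heterozygous locus by hand. With theta at zero, the LR should be about 1/(2pq). Then see which theta reproduces the old figure using your validated formula, usually NRC II 4.2. Failing that, send SoftGenetics both reports.

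Change one setting at a time until the control matches exactly, then rerun the whole check, expecting mixtures to fall within your validated run-to-run variation. Hold reporting until it passes, log the nonconformance and review any casework from this PC, since those LRs may be overstated. Keep screenshots of the corrected settings in the binder.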